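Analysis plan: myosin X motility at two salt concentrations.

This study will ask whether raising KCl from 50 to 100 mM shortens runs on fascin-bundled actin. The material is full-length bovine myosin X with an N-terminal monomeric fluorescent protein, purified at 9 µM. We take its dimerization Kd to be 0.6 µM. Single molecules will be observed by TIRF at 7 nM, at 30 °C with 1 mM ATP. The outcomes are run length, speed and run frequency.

**Rationale.** We will use the native motor without cargo, lipid or a zipper, and treat time since dilution as a controlled variable. Solving M = (Kd/4)(√(1 + 8C/Kd) − 1) for monomer at chain concentration C puts 83% of chains in dimers in the stock and 2% in the assay. The lower figure applies only after equilibration, which proceeds at the unknown rate k_off. We will not judge feasibility from that figure or from an assumed rate constant. Autoinhibition is also no reason to stop, as the assay needs only some motors to be active.

**Procedure.**

1. The stock will remain undiluted until a finished chamber is on the stage. Each chamber will receive its own dilution, loaded immediately, with the mixing time logged. This rule takes priority over convenience in scheduling.
2. Movies will be collected at 10 frames per second over several minutes, moving regularly to unbleached fields. Runs of around three seconds will then span about thirty frames.
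3. For each field, we will divide the run count by actin length and recording time, and plot the result against sample age. These curves will define a usable window common to both conditions.
4. At each salt concentration, a control will stand at 7 nM for an hour before loading. A reduced frequency will be read as support for dimers persisting from the stock.
5. Speeds and run lengths will be compared within the common window, with chambers as replicates. Frequencies will be compared only at matched ages, because salt might also change how quickly dimers separate.

**Limits and fallback.** Persistence of dimers is a probable explanation that has not been demonstrated directly, and we will not report run counts as dimer fractions. If prompt loading yields no runs, we will recheck the stock concentration and shorten the delay. Any forced dimer used afterwards must retain the native geometry and be validated against full-length protein on bundles and single filaments.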